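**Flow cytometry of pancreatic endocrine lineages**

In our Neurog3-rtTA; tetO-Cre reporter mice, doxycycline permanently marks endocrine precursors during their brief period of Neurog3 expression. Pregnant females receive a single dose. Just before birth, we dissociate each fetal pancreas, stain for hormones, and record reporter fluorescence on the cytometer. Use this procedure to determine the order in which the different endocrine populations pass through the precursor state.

The fraction of a population that becomes labelled depends on both the drug available and the amount of driver its precursors expressed. Doxycycline takes time to clear, so a later population with abundant rtTA can recombine better than an earlier one with little. Whether that happens in this line must be checked.

1. **Compare driver levels across stages.** Stain sections together for rtTA protein or transcript, image identically, and measure signal per precursor. A rise warns that early doses may favour later cells. Constant or falling levels may produce no such bias.

2. **Measure the active window.** Collect embryos at intervals after dosing and detect the recombined allele by PCR to establish onset. Dose before driver expression begins to test persistence. Treat that estimate as a lower bound, because weak expression can conceal remaining drug.

3. **Control embryo age.** Pair animals for two hours and stage parallel litters by morphology, since developmental spread blurs neighbouring dose times.

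4. **Delay the dose in successive litters.** This step establishes the order. Keep the amount and harvest age fixed, and divide reporter-positive cells by all cells in each hormone gate. Compare gates within each fetus. The population that loses label first finished passing through the precursor state first, because cells that have lost rtTA cannot respond. Overlapping populations will give gradual declines.

5. **Change drivers if you need the early population alone.** Choose one that the unwanted lineage lacks, and accept incomplete coverage. Moving the dose ahead of a weak driver's onset is likely to mark few cells and may still mark late ones.

6. **Verify exclusion after the later cell types have formed.** An early harvest cannot show that they were spared. Report low percentages as low labelling, since inefficient recombination can make a large contribution look small.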